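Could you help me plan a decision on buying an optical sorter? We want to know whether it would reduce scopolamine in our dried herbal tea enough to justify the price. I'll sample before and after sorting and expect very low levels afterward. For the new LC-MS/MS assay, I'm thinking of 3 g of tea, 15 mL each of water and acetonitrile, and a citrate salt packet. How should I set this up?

Begin with acetonitrile alone. Your proposed mixture gives smaller peaks for tropane alkaloids spiked into dried herbal tea, and you need enough signal to quantify whatever survives sorting. Before evaluating the machine, extract spiked blanks with and without water, matching everything else, and compare raw areas. Do the same with naturally contaminated, unsorted tea, because spikes cannot tell you which solvent frees more scopolamine from weed fragments. Adopt water only if that comparison backs it. Then validate one extraction, use it on both sides of the sorter, and base the purchase on the measured reduction.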